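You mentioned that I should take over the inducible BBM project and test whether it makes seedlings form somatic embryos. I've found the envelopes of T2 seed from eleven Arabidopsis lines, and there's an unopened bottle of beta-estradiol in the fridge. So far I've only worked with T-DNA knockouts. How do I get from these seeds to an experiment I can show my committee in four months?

Start by germinating the T2 seed on estradiol, since you don't need homozygotes to see embryos. Unlike knockouts, each line expresses differently, so you're looking for two or three good responders.

1. This week, confirm the selection marker from the construct map. Make 20 mM estradiol in DMSO and freeze aliquots protected from light.
2. In month one, sow about 30 sterilised, stratified seeds per line on half-strength MS with 10 µM estradiol, added after cooling, and on matched DMSO, without selection. Include wild type on both and replate weekly. Look for embryos on cotyledons and the shoot apex within two to three weeks. Score each line against wild type on the same medium, since a leaky line may make embryos on DMSO too. About a quarter of the seedlings may lack the transgene.
3. Alongside, sow about 100 seeds per line on selection. A 3:1 ratio suggests one locus. Grow on twelve uninduced resistant plants per good line, since induced ones may never set seed.
4. In months two and three, repeat the best lines three times, scoring the percentage of seedlings with embryos. Confirm BBM induction by qPCR, and embryo identity with LEC1 or FUS3 expression and Sudan Red staining.
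5. In month four, identify fully resistant T3 families and retest if time allows.

If nothing responds in the first screen, check BBM induction straight away. Photographs and frequencies from independent T2 lines will be enough for your committee.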